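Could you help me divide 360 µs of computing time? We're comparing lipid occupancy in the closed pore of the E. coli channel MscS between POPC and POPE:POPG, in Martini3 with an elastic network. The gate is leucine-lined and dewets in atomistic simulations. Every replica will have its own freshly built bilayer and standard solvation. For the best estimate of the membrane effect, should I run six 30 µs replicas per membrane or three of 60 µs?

Correlated replicas are the familiar danger in such a budget, but your separate builds take care of that.

Both schedules, though, spend everything on one preparation of a constrained protein whose pore can be either wet or dry. Constraints may prevent the small adjustments that take a cavity from one state to the other. More sampling then narrows the error bar around whichever state you happened to build.

Your gate should lose water, and the coarse-grained version may not. In the BK potassium channel, a Martini3 pore can stay hydrated, possibly on account of the network. It then takes up little lipid and shows a membrane dependence that practically disappears once water is excluded. One channel is only grounds for suspecting the same of MscS, but you risk a precise result that doesn't apply to the dry gate.

First count gate water in short runs, at about four molecules per bead, and compare with the atomistic picture. If the gate stays wet, divide the budget four ways: two membranes, each with and without pore water, with three 30 µs replicas apiece. Make the dry systems by deleting gate water and adding a repulsive spherical restraint felt only by water. Tune its size and strength for MscS so that just the gate empties, and apply about 1 kJ/mol/nm² to the backbone in every system. Estimate the membrane effect for wet and dry gates without pooling them, because hydration may determine whether there is one.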